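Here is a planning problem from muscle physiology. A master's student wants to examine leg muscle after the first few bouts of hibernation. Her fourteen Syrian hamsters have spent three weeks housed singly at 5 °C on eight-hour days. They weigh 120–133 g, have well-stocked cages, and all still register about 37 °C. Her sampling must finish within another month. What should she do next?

She should cut the food. Shortage pushes this species into hibernation, and simply waiting could take two more months. Her animals already have the acclimation and the 115–135 g weight that favor sustained cycling. Provided restriction is approved and won't confound her muscle measurements, she clears the hoards, leaves water, and serves 10 g today, 5 g tomorrow and 3 g daily afterward. Expect torpor in about ten days, though evidence is limited, so she should pilot her chosen food. Animals can die without rewarming, making temperature records, daily breathing checks and rescue limits essential.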